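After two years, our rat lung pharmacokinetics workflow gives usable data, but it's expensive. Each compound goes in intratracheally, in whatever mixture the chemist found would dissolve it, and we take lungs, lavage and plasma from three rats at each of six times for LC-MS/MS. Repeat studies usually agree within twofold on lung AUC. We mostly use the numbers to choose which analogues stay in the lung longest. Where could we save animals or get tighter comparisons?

I'd standardize the vehicle first, because solvents and precipitation can change lung retention enough to scramble your ranking.

1. Use one aqueous vehicle at a dose low enough to keep everything dissolved. Add DMSO only where needed, since it might speed absorption unequally. Before ranking across vehicles, check a soluble analogue in both, and rank within each if retention differs. Compare suspensions separately, with matched particle sizes.
2. Dose cassettes of three or four analogues plus a fixed reference. Ratios within each rat cancel much of the delivery error. Validate against two compounds you've already tested singly.
3. Reanalyse existing studies using just an immediate, a middle and a late time. If rankings hold, four analogues need nine rats instead of 72.
4. Rank on the fraction of initial lung dose remaining, and skip lavage unless it changes decisions.

Keep full individual profiles for finalists, and treat existing differences under twofold as ties.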